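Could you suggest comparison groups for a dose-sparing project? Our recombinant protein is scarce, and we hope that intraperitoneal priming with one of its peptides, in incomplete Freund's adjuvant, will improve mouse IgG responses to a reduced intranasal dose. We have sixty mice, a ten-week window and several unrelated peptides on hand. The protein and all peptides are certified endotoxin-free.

Endotoxin acting as a hidden adjuvant is the usual fear, but your certification covers that.

Think instead about using one of those spare peptides to stand for no treatment. A mock treatment is still an intervention, and any harm it does gets counted in favour of the real one. If your spare peptide weakened the response, you would conclude that priming compensates for less protein, and cut the dose on false grounds.

Unrelated peptides are capable of this. One can lower subsequent anti-protein titers around threefold with no sequence resemblance and no detectable response after priming, though the evidence is too sparse to say how often.

Divide your mice into four concurrent groups of fifteen: test peptide in adjuvant, unrelated peptide in adjuvant, adjuvant alone and buffer. Give all of them the same reduced protein dose, and analyze log10 titers by ANOVA with Tukey intervals. The adjuvant-only mice tell you which peptide changed the response, so pursue dose sparing only if the test group surpasses them as well as the unrelated-peptide group.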